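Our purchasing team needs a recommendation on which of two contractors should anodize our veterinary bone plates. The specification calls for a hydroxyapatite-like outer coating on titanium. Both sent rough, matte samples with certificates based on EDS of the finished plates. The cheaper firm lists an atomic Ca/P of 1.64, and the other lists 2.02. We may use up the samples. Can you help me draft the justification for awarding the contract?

Hold the award until both coatings have been measured in cross-section. An intact, rough surface can return a Ca/P up to about 0.5 higher than a polished section, which exceeds the difference between these certificates. The shift depends on the coating, so either firm could be closer to 1.67.

Send both sets to one laboratory and request thin-film diffraction before cutting. Have the plates sectioned perpendicular to the surface, mounted conductively, polished and checked for edge loss. Ask for a minimum of three 12 kV line scans per contractor, running from metal to resin, ideally on different plates.

Specify that only the outermost 2 µm of coating counts, with pores and resin excluded. The analyst should reduce that depth to stay clear of the titania-rich layer, down to 0.5 µm for a coating near 1 µm. Each scan's result is its mean calcium atomic percentage divided by its mean phosphorus atomic percentage.

Base your justification on those results, their spread and diffraction together, since the procedure has limited supporting evidence and a ratio alone cannot identify hydroxyapatite. Attach the certificates too, because wet preparation may remove soluble calcium salts.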